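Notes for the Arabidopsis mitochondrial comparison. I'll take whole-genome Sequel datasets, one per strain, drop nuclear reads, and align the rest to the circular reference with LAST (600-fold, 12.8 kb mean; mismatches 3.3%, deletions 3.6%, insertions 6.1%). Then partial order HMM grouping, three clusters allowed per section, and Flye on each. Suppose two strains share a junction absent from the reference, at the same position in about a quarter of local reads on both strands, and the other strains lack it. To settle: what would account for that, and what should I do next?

A quarter of the local reads at 600-fold coverage is roughly 150 reads. Library chimeras can create false junctions, but they occur at scattered positions, and missed adapters produce recognisable fold-back reads. Neither these nor the 13% base error would plausibly join the same two long flanks that often in two strains while sparing the rest.

A nuclear insertion of mitochondrial DNA is a more serious alternative, because reads lying within it can escape filtering, and insertions differ between strains. However, a single-copy insertion would need about 150-fold nuclear coverage, or roughly 20 Gb of nuclear sequence per strain. Mitochondrial depth normally exceeds nuclear depth many times over, so this is unlikely, and the actual nuclear depth provides a quick check.

Misalignment between repeat copies could also suggest a junction, but a problem arising from the common reference should appear in the other strains too. Reads with long, unique anchors on both sides would exclude it.

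The likeliest explanation is a real alternative mitochondrial arrangement that coexists with the reference arrangement in those two strains, probably produced by recombination across a repeat. The strains may have inherited the same repeat or arrangement, or may independently recombine at the same site. The fraction describes local abundance and does not establish a separate complete chromosome.

The next step is to extract the junction reads, build their consensus, and inspect the breakpoint for a repeat, checking whether the other strains have both copies. Reads from every strain should then be remapped to the parental, new and reciprocal junctions and counted directly, since three clusters cannot separately hold all four products of a repeat pair. A Southern blot can confirm the arrangement and its proportion, avoiding the template switching that can affect PCR across repeats.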